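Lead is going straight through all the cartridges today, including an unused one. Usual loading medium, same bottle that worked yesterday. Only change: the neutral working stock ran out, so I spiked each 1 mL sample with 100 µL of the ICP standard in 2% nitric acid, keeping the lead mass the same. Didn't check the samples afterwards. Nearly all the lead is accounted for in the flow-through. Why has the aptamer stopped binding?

Almost certainly, the acid in the ICP standard has overwhelmed your loading medium. Nitric acid at 2% is roughly 0.3 M, so each sample received about 30 µmol, giving nearly 30 mM acid. That would exhaust a typical 10 to 20 mM buffer and leave the pH around 2. The DNA bases then become protonated, the binding fold is lost, and lead passes through as it would during an acid elution. This also explains why the unused cartridge failed.

To confirm it, check a leftover sample with pH paper, or add 100 µL of the standard to 1 mL of medium, and compare it with the medium alone. Meanwhile, flush the cartridges with loading medium until the effluent returns to its usual pH. Do this now, because brief exposure is usually reversible but prolonged acid contact depurinates DNA.

The easiest fix is a smaller spike of a more concentrated standard. If you have one 100 times stronger, dilute it tenfold in water and add 10 µL, which delivers the same lead with a hundredth of the acid. Otherwise, use a fresh working stock made from lead nitrate. If you must use the present standard, add it to the buffered sample and bring the pH back with roughly 30 µL of 1 M NaOH, added gradually with mixing. Avoid overshooting, which can lose lead as hydroxide or carbonate, and use a blank to check for lead in the base. Whichever route you take, check the final pH before loading.

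Then run a correctly buffered sample through one rinsed cartridge, alongside an unexposed one if you have it. If both bind, carry on. If only the unexposed one works, give the other an hour in loading medium to refold, and replace it if retention stays low. If neither binds after you have neutralised with NaOH, try the low-acid spike and check that the standard is lead only, since a multielement standard would add competing metals.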